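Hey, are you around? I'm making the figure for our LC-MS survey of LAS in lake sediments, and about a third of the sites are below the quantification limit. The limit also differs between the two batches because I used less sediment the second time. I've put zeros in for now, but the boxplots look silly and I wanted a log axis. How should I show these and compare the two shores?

Replace the zeros with "below LOQ" flags, keeping each sample's own limit in dry weight units.

1. Plot individual sites by shore on your log axis, using filled points for quantified values and open downward triangles at the LOQ for the rest. Mark batches by colour and give the number below LOQ per shore.
2. Compare shores with a Peto-Peto test, which handles multiple limits (cendiff in R's NADA package). Avoid substituting LOQ/2, which can create artificial differences.
3. Estimate medians with robust regression on order statistics (ros in NADA). If over half a shore's sites are below LOQ, report the percentage exceeding the higher limit instead.

If shores were unevenly split between batches, use censored lognormal regression with shore and batch as predictors. If each shore was its own batch, rerun some samples together first.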